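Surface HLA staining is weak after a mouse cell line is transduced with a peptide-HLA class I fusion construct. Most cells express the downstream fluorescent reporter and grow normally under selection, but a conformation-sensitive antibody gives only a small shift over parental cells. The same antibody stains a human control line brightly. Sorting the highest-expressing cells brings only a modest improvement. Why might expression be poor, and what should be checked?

Most likely the fusion is translated but folds poorly and stays in the ER. The reporter doesn't measure folding, which explains why sorting helps little.

The first suspect is weak peptide binding. Next is beta-2 microglobulin: if the fusion lacks the human version, the mouse protein may support it poorly. This can also affect detection, since W6/32 is sensitive to beta-2 microglobulin species and can underread single-chain constructs. Your human control doesn't exclude that. Third is a construct fault, such as a poor signal peptide junction, short linker or deletion.

Start by staining intact and permeabilised cells alongside parentals, using a second antibody, such as BB7.2 for A2, and a tag or folding-independent heavy-chain antibody. Bright surface staining with another clone means a detection problem, and the cells may be fine. Mainly intracellular signal suggests retention. Little signal anywhere calls for sequencing the integrated cassette and a western blot. Improved staining after a night at 26°C also supports instability.

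For retention, test the same backbone with a known strong binder. If that rescues expression, add a disulfide trap or improve your peptide's anchors, then recheck TCR recognition. If it doesn't, revisit the leader and linkers and supply human beta-2 microglobulin if absent. If yours is an A2/Kb chimera, mouse beta-2 microglobulin with either the trap or Y84A can leave it unrecognised by T cells, so start with the human version, native Y84 and H74L, though which change matters is unknown.

Before rebuilding, try cognate T cells, since modest expression may be enough. The fallback is ordinary HLA plus human beta-2 microglobulin, pulsed with peptide.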